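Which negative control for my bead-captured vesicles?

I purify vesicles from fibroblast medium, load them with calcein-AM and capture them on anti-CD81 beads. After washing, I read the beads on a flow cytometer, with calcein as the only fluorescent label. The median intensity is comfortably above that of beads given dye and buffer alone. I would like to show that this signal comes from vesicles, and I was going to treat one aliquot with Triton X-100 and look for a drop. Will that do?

Best answer: The standard move is to add detergent and expect the signal to vanish, and its weakness is that some readouts survive the breaking of a vesicle. When you capture by one surface protein and detect a second, any scrap of membrane bearing both can register. Concentrated Tween-20 can even raise such a reading, probably by making more scraps, so about 20 minutes of detergent-free sonication is the better-supported control for those assays.

Your only label, though, is calcein. Once esterases have cleaved the AM form, the dye is water-soluble and stays with the bead because a sealed membrane holds it in. A fragment may still bind through CD81, but its dye will have washed away. Detergent lysis therefore tests just what you want to test, and you can go ahead.

1. Divide one dye-loaded preparation into equal aliquots, with replicates for each condition.
2. Add Triton X-100 to a final 0.1% in half of them, and the same volume of buffer to the rest.
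3. Prepare dye-only blanks with and without the detergent.
4. Mix, and leave everything for 15 to 30 minutes at room temperature in the dark.
5. Capture and wash all tubes identically, then acquire them with the same cytometer settings, gating on single beads.
6. From the median intensities, calculate (lysed − detergent blank)/(intact − buffer blank).

A value close to zero supports the conclusion that your fluorescence was enclosed by membranes. If much of it remains, check that lysis was complete by trying a longer incubation or more detergent, and check that your washes remove the released dye. Report the detergent concentration and incubation time with the result. You do not need to add a sonication step for this readout.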